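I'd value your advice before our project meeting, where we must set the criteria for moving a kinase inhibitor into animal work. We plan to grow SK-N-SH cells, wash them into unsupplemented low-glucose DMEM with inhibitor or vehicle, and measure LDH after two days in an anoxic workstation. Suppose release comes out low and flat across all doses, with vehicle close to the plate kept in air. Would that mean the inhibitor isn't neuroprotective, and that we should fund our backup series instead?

Your wash into unsupplemented DMEM takes away the serum while leaving glucose. Under those conditions SK-N-SH cells can escape nearly all hypoxic injury for three days. With vehicle close to the air control, a flat dose curve would mean that the assay offered nothing to protect against. An excellent inhibitor and an inert one would look alike.

Here is how to get a result you can base the funding on.

1. **Check the medium before using more compound.** Different labs get different answers on serum removal. Plate at a common density, and compare your DMEM with and without 10% fetal calf serum, both in the workstation and in air. Collect supernatants at 24, 48 and 72 hours.
2. **Put the readings on one scale.** Serum carries its own LDH and changes cell number, so prepare cell-free and fully lysed wells for every condition. Divide sample minus blank by lysed minus blank, then subtract the matching value in air.
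3. **Fix the conditions.** I would expect injury with serum from about 48 hours. If that medium gives more, keep full serum for the entire exposure. Your original medium is fine if it gives clear injury that matches or exceeds it. If both fail, look at oxygen leakage, timing and whether the cells were growing.
4. **Run the dose series.** Use deoxygenated medium under 95% N2/5% CO2, and read at both 48 and 72 hours. Add a 5 µg/mL cycloheximide group, which should hold serum-fed cells at about normoxic release.
5. **Examine any rescue.** Measure protein synthesis at the protective doses. Treatments that slow translation protect these cells in serum, sometimes only partly or temporarily, so rescue alone would not establish your intended mechanism.

Advance the inhibitor to the mechanism check if it reduces clear hypoxic injury. Turn to the backup series if vehicle cells are injured, cycloheximide protects them and your inhibitor does not.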